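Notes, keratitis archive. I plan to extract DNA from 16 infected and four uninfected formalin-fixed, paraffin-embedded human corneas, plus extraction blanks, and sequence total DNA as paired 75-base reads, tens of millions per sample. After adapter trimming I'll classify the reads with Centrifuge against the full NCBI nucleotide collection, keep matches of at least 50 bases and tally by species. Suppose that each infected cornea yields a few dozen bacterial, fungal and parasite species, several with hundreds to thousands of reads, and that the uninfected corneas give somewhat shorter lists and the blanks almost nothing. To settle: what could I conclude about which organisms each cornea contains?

Nearly all the reads will be human, and the plan does not remove them first. The nucleotide collection includes microbial and parasite entries contaminated with human or vector sequence, along with simple repeats. Including human references catches most host reads, but misassigning just one in ten thousand out of thirty million produces 3,000 false reads, as large as the signals described. A 50-base threshold cannot reject a true match to a mislabelled entry.

Clean blanks offer little reassurance because they contain no human DNA to misclassify. They also miss real contaminants introduced during dissection and embedding. The uninfected corneas are better controls, although their shorter lists could simply reflect fewer usable human reads from less cellular tissue.

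These tallies therefore cannot establish which organisms any cornea contains, and they do not demonstrate mixed infection. Most entries are probably misassignments or processing contaminants, possibly with a true pathogen among them. Subtract human and vector reads by alignment, mask low-complexity sequence, and reclassify against curated genomes that include corneal fungi and Acanthamoeba. Accept a candidate when its normalised count clearly exceeds the control corneas and its reads scatter across its genome instead of piling onto a few loci, then confirm it by staining or targeted PCR.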